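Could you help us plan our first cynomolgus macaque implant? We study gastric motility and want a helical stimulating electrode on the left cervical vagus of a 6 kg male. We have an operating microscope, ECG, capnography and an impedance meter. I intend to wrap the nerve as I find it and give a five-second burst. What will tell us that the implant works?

Find the sympathetic trunk before you wrap anything. In the related rhesus macaque it usually lies against the vagus and sometimes fuses with it, so one apparent nerve may be two.

Free about 3 cm of vagus and follow the trunk throughout under the microscope. Suspect fusion if it seems absent. Dissect it away, delicately opening any common epineurium without injuring fascicles. Choose a helix that fits the isolated vagus, and keep the trunk outside every turn. Your meter cannot tell you which nerves are inside.

Five seconds may miss the response, since rhesus breathing takes about 15 seconds to slow. With the animal breathing unaided on propofol, apply 30-second biphasic trains at 30 Hz and 100 µs per phase, resting at least 30 seconds before and after. Work upward from 0.2 mA.

The rhesus benchmark is repeatable respiratory slowing beyond 20% with a nearly steady pulse, so do not chase bradycardia. If the pulse rises, look for trapped sympathetic tissue, reposition and repeat. These expectations have limited support and may not transfer to cynomolgus monkeys, so document your own anatomy and responses.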